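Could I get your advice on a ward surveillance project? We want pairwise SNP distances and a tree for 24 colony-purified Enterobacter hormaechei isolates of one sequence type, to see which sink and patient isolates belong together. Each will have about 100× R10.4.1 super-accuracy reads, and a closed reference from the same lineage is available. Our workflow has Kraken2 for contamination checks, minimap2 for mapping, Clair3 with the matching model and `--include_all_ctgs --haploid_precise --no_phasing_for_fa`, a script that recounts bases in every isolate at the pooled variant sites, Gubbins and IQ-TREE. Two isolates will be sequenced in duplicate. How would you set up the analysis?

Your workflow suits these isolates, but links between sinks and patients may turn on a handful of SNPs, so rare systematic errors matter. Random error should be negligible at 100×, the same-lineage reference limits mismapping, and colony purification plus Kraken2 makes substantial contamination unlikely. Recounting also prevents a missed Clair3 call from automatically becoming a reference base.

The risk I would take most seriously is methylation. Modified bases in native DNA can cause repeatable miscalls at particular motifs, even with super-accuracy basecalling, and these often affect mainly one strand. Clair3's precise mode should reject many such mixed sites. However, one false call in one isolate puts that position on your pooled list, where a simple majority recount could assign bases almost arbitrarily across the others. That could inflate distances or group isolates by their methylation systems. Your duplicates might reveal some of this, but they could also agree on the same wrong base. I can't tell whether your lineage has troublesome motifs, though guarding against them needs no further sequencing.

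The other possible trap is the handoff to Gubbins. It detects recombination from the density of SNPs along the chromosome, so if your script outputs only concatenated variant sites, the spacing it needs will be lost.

Errors in the opposite direction need tracing too, so I would ask which step could recover a true difference that Clair3 never reported. None could, since the script visits only listed sites and duplicates can share an omission. Logic exposes that gap but cannot say whether anything falls through it. A small amount of experimental evidence indicates that real SNPs in pure isolates can be labelled heterozygous and discarded by `--haploid_precise`, which risks making sink and patient isolates look closer than they are. Comparing its sites with a second caller's will show whether your version does this.

I would therefore call the same alignments with PACU as well, filter each set separately, and recount at the union of their sites in every isolate. To guard against methylation errors, require at least five reads and 80% agreement on each strand, otherwise writing N. Build a full-length alignment for Gubbins, then calculate distances and run IQ-TREE. Treat any link that depends on the caller as unresolved.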